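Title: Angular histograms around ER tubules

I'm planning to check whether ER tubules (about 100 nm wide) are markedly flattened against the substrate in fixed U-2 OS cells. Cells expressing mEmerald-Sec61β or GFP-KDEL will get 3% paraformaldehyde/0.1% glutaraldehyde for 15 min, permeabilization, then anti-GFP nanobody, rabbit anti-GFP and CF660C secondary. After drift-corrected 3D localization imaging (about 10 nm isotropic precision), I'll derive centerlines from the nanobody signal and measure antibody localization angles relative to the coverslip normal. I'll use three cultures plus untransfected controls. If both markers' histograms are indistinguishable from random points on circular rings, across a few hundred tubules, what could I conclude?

The histogram responds to how much label lies in each direction from the centerline. Round tubules would give a flat distribution, whereas tubules flattened against the substrate would give excess counts at their sides, 90° from the normal. Because that direction is shared, pooling would reinforce the signal.

Could the antibody stack blur it away? I picture a 2:1 ellipse, roughly 130 by 65 nm. Adding 15–20 nm of label all round still leaves roughly 1.6 times as many localizations per degree sideways as vertically. With 10 nm isotropic precision and hundreds of tubules, that should be obvious, although slight flattening might be missed.

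Could uneven antibody access cancel it? Labeling would have to favor the top and bottom by just the right amount, for both a cytosol-facing tag and a luminal one. That seems unlikely, and poor access underneath would create a dip of its own.

I would conclude that the sampled tubules are not markedly flattened against the substrate, on average, in these fixed, permeabilized cells. I wouldn't claim that every cross-section is circular, since randomly oriented ellipses or a small flattened minority could also give a nearly flat pooled histogram.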